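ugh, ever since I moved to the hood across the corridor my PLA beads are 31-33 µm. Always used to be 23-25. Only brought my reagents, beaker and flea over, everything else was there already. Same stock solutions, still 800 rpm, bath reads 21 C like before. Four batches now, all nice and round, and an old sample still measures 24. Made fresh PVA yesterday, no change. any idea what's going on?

My bet is the stirrer plate. You left the old one behind, and two plates set to 800 rpm can break up droplets differently enough to give a shift this large, batch after batch. The old sample and fresh PVA already clear the sizing and the stabilizer.

1. The plate may run slower than it says. Mark one end of the flea and film it in slow motion on both plates, with your usual liquid volume. Matching speeds won't clear the plate, since the flea may still move differently, so go by bead size. If you'd rather just try a batch, start near 1,000 rpm.
2. The flea may be coupling poorly. A thicker bath base, weaker magnet or off-center beaker can make it wobble or skip. Center the beaker and get it as close to the plate as possible.
3. The addition may have changed, if you're using that hood's needle, pipette or pump. Match the old bore, height and rate, since they affect how the droplets first break up.

The quickest decisive test is to carry the old plate across and run one batch in the new hood. If you're back at 23-25 µm, keep it or adjust the new one until the bead sizes match. If not, swap the bath next, then compare airflow and sash height, which affect evaporation. Once it's fixed, write the plate, setting and measured speed into your protocol.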